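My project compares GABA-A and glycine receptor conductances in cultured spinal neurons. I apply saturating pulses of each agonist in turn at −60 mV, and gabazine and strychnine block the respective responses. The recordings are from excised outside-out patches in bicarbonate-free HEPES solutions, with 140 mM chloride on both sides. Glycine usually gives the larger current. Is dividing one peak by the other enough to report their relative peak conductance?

Use the peak ratio as you propose. Subtract each baseline, average the repeats for each agonist, confirm that responses have not run down, and calculate I_GABA/I_gly per patch. For absolute conductances, divide each peak by the driving force, −60 mV after any voltage correction. Report the agonist concentrations and holding potential.

More care is needed with synaptic currents in whole neurons. There, the two components can reverse 10–15 mV apart and up to about 30 mV below calculated ECl, letting one vanish near the holding potential. That calls for separate current-voltage relations and slope conductances in each cell. The evidence is inconsistent across labs, so check both reversals if you move to such recordings.

Your excised patches have no dendrites to escape clamp, no cytoplasm to sustain local chloride differences, and no added bicarbonate to carry current. With symmetrical chloride, both responses reverse near 0 mV, and their large, equal driving forces cancel. The current ratio is therefore the conductance ratio at −60 mV.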